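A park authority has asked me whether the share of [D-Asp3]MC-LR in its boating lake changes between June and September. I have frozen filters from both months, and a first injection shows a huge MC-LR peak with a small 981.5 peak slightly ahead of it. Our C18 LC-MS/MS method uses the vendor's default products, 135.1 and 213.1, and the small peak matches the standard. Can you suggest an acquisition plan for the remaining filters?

Replace the defaults for that peak. Use 981.5 → 539.3 for the amount and 981.5 → 375.2 for identity, calibrated with your standard. Where MC-LR dominates, related compounds missing a methyl from Adda's backbone can hide under [D-Asp3]MC-LR. Their precursor and default products are identical to its own, so even a good match can conceal an overestimate, and your seasonal change could belong to them. They give 553.3 and 361.2 instead of the selective pair, each 14 Da away. Acquire those too, and look for coincident peaks in both months.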